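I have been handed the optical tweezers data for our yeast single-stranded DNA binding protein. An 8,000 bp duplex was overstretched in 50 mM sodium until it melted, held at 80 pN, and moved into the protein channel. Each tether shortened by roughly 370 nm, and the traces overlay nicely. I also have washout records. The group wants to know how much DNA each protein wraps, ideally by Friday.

Before I divide by anything, I need to ask where the other strand went. Nobody removed it, so it is probably still attached, peeled and slack. If the protein couples it to the taut strand, each carries 40 pN and stretches less, with no wrapping at all.

I can estimate that effect with the extensible freely jointed chain:

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

I will fit bare ssDNA in our buffer, but for now I can use contour length L = 0.565 nm/nt, persistence length p = 0.72 nm, stretch modulus S = 800 pN and kT = 4.11 pN·nm. Complete coupling gives x(80) − x(40), or about 0.05 nm/nt. We have 370/8,000, or 0.046 nm/nt. Load sharing could explain everything, so I cannot report a wrapped length. Even a smaller signal could have been partial coupling.

The deciding experiment needs a true single strand. I will attach both beads to one strand, digest the other with exonuclease, check the bare curve against the model, and repeat at 80 pN in the same buffer. If most of the shortening disappears, it needed the second strand.

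That holds only if the protein still binds well. I will take koff from washout, calculate kon = (kobs − koff)/c from the observed binding rate at concentration c, and find occupancy as c/(c + koff/kon). If binding is irreversible, an oligomerization-deficient mutant would help. Our existing traces may still serve for kinetics, though matching rates would not validate their amplitudes.

For conformation, I will measure the single strand at several forces, since tension suppresses compaction. Equilibrating at high force and fitting a rapid release will separate L from p. Below about 10 pN, I must allow for lengthening as secondary structure is disrupted.

On Friday I will present coupling as the leading explanation, making clear that it is an inference.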